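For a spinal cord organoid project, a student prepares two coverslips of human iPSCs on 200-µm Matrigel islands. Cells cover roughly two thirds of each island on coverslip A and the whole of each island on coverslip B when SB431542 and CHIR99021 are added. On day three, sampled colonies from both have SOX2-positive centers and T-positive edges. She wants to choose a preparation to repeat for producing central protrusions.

**1. Why is the usual choice, complete discs with good staining, unreliable?**

Confluent islands mostly form domes, which usually display the correct markers too. Fate patterning does not predict shape.

**2. Which preparation should she repeat?**

She should repeat A, inducing when islands are at least about half covered but not yet full.

**3. How can she confirm her choice?**

She should compare confocal side views, counting only localized outgrowths above flat bases. This check matters because the density effect is known mainly from qualitative observations of one line.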